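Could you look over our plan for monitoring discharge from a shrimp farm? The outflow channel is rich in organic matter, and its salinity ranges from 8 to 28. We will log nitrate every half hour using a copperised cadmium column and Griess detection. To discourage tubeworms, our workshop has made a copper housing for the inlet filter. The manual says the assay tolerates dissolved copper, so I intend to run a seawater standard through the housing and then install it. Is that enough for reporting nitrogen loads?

Replace the housing with a plastic one, fit a 0.45 µm polyethersulfone filter, and manage the tubeworms by cleaning and regular filter changes. With copper there, you could report less than half your true nitrate load.

Your seawater standard could easily pass. Cadmium systems tolerate Cu(II), but thiols and chloride in brackish water appear to keep leached copper as Cu(I), which is thought to destroy the dye's diazonium precursor. A clean standard lacks those thiols. The column's own copper offers no reassurance, since it should stay metallic while the cadmium corrodes first.

To find out what the housing does in your channel, split fresh outflow at salinities from 8 to 28 between it and a plastic inlet. Hold each portion for half an hour and measure replicates. Work out 100 × (copper/plastic − 1) and compare that percentage with the scatter. Also try nitrate in artificial seawater with 8 mg/L glutathione.

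During monitoring, check against simultaneous grab samples taken clear of the inlet, watching for a shortfall that changes with salinity.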